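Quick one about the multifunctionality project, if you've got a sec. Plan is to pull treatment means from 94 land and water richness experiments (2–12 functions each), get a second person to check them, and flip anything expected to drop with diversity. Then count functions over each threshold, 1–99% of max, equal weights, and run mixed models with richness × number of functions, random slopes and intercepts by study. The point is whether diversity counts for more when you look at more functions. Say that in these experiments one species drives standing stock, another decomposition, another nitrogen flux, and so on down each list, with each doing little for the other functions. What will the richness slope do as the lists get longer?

If this analysis misled despite accurate extraction, one candidate would be that several functions were readouts of a single process, so that one benefit was counted repeatedly. Checking the means would not reveal that. It would require much of each list to share a driver, however, and here different species drive different functions while contributing little to the rest. That explanation does not hold.

A second candidate is the scale, since longer lists allow larger counts and hence larger slopes even when the effect per function is constant. This limits the interaction to a statement about the number of functions gained. It does not make the gain unreal here: a monoculture supplies about one function however long the list is, and covering more requires more species. With two functions, a mixture can gain about one over a specialist monoculture, whereas with twelve it can gain up to about eleven.

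A third is dilution of each specialist in mixtures. This matters when the threshold demands nearly the performance of the best monoculture, but much less when a modest population can clear it.

The richness slope should therefore steepen as lists lengthen, giving a positive richness × number of functions interaction at low to moderate thresholds. It should weaken, and may reverse, at demanding thresholds that diluted specialists cannot reach. Under the stated biology, the steepening reflects a real need for more species to sustain more functions, and should be reported as functions gained per species, without implying that each individual function becomes more sensitive to diversity.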